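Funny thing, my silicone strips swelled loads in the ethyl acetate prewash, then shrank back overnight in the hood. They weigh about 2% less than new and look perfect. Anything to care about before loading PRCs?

No, that all sounds normal. Silicone swells considerably in ethyl acetate and recovers as it evaporates. A loss of about 2% fits the removal of uncrosslinked oligomers, which is the purpose of the wash. Provided you've completed the full extraction, you can move on to loading.

- Weigh a few strips again after several more hours in the hood to confirm that the solvent has gone. Use the washed, dry mass in your calculations.
- Put them in a clean, closed glass jar once dry, because silicone readily picks up contaminants from laboratory air.
- For typical hydrophobic PRCs, shake the strips in spiked methanol and add water stepwise to about 50% over several days to a week. The water drives the PRCs into the silicone, and adding it gradually keeps the most hydrophobic ones from precipitating.
- Load the batch together, with enough room to move, since strips that stick to each other load unevenly.
- Keep an unloaded strip as a blank and at least three loaded strips to establish the starting PRC amounts and their spread.

After loading, store the strips in sealed jars at about minus 20 °C until deployment.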